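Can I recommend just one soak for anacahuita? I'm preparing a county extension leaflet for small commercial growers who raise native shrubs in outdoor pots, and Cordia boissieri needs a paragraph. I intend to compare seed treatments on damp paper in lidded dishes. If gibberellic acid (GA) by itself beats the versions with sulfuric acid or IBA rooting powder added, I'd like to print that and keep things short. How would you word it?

Print all three treatments. The additions that lower this plant's germination in dishes give, together with GA, about five times as many seedlings in watered pots as GA alone. I would write:

"Using proper protective equipment, coat seed with 95% sulfuric acid for 120 minutes, without stirring. Neutralize in a bath of agricultural lime, then wash and dry. Next, steep in 100 mg/L GA3 for 24 hours at room temperature, stirring twice, and drain and dry. Last, coat with 3% IBA powder by mass. Sow singly in draining pots in full sun, water every other day, and allow at least two months. Expect about half to come up."

Not every lot is known to behave this way, so tell growers who want a shortcut how to test theirs. They should start untreated, GA, acid-plus-GA and fully treated seed together in dishes and their usual pots, about 70 seeds per group, and omit a step only if the pots do as well without it. Anyone unable to test should follow the whole recipe.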